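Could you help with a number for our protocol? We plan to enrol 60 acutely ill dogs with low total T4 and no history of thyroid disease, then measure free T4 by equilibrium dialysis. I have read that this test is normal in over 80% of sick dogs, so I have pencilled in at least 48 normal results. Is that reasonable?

That percentage includes dogs with normal total T4, whose free T4 is almost always normal, so it is optimistic for yours. Ask your laboratory for its figure in sick euthyroid dogs with low total T4, using its current kit. Until then, write "roughly 40% to nearly all", or about 25 to 58 dogs. Evidence is limited, laboratories disagree for unknown reasons, and measurement conditions can matter greatly, so pilot some samples. Also schedule retesting after recovery, two to four weeks after discharge, because low free T4 during illness does not establish hypothyroidism.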